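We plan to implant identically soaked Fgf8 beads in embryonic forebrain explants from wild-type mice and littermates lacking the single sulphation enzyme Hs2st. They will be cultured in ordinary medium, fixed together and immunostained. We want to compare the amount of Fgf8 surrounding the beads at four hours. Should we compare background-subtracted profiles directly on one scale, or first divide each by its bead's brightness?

A comparison made after hours of unobserved change can be distorted by what has disappeared along the way. After an essential gene is deleted in mouse sperm precursors, for example, the affected cells die and late samples mostly show those that escaped.

The equivalent danger with beads requires one group's source to run down. That happens when heparanase strips forebrain of heparan sulphate: bead signal falls by about half within four hours, and an initially strong gradient nearly disappears.

Your mutants, however, still make heparan sulphate, with altered sulphation. In this tissue, with this ligand and over this period, loss of that one enzyme causes no detectable bead depletion, so direct comparison is reasonable. Dividing by final bead brightness isn't a validated correction anyway.

Take your first option. Measure 10 µm rings out to about 200 µm, subtract blank-bead background, scale everything to the controls' mean innermost ring, and compare the areas under the four-hour profiles.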